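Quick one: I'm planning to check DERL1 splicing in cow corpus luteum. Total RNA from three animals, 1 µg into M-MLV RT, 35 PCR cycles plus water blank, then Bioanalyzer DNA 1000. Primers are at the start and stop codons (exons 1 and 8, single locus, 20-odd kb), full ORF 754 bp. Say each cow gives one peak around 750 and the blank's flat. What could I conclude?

A DERL1 message must pass several steps to appear in this trace. Once the tissue is lysed, splicing stops and its exon arrangement is fixed. It must then stay intact, be copied through the coding region by M-MLV, and present both primer sites. Roughly 750 bases is an easy target, and a broken message simply drops out. An exon-skipped message retaining both ends would amplify at least as well as the full-length form, so PCR is unlikely to hide an abundant shorter variant.

Contaminating genomic DNA would also bind the primers, but the polymerase would then face more than 20 kb in an extension lasting about a minute. It would not finish, and even a complete product could not run at 750 bp. Mimicking the message would require an intronless copy, which the single locus argues against. The water blank does not test for genomic DNA, but the primer placement deals with it.

On the chip, each product is distinguished only by mobility. Resolution at this length is roughly 10%, so a molecule missing 100 bases should separate, whereas one differing by a few dozen could merge with the main peak. This leaves room for a shifted splice site or a very small skipped exon. Messages with alternative terminal exons that lack a primer site would never reach the chip as products.

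The supported conclusion is that corpus luteum from all three cows expresses spliced DERL1 mRNA, with one predominant product of the size expected for the full ORF and no detectable alternative splicing between the primers. Rare variants, small size changes and alternative ends remain outside that claim. Sequencing the product would confirm its identity and exon junctions.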